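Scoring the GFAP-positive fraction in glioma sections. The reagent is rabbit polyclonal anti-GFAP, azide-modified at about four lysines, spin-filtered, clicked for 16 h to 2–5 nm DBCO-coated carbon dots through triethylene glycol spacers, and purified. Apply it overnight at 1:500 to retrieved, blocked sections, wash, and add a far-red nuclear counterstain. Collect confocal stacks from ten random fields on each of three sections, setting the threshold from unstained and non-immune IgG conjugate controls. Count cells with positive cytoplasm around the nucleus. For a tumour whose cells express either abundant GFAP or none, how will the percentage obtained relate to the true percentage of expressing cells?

Because your cells have either abundant GFAP or none, the conjugate only needs to separate two well-spaced populations. Attaching dots could reduce binding or access, but about four modified lysines should leave most of a polyclonal antibody active, and 2–5 nm dots are small beside IgG. With retrieval and overnight incubation, even a severalfold signal loss would probably leave abundant GFAP above threshold.

The dots or leftover DBCO could also stick to tissue, adding to its autofluorescence. That background would have to approach the intensity of GFAP-rich cytoplasm to change your calls. Your non-immune conjugate carries the same chemistry, so it and the unstained section set an appropriate threshold. The far-red counterstain should also be well separated from the usual blue-green dot emission.

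The remaining concern is that processes from positive cells can pass close to negative nuclei. This could inflate counts in a projection, but requiring perinuclear cytoplasm in confocal stacks should limit it to occasional ambiguous cells, roughly a few percentage points, with some offset from positive cells whose cytoplasm was cut away.

Your percentage should therefore closely track the true percentage of GFAP-expressing cells in the sampled tissue, without a substantial bias from the conjugate. Score through the individual optical planes, and report the result as a fraction of all nucleated cells counted, since those include any vascular, immune and reactive glial cells in the fields.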